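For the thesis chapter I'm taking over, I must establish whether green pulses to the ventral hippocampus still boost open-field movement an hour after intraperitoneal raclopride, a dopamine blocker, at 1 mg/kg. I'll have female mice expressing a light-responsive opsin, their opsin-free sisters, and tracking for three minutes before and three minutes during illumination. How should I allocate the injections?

Above all, the opsin-free sisters must get raclopride too. With this dose and illumination, mice speed up even without an opsin, while undrugged opsin-free mice don't. Saline-only controls would let me mistake that rise for surviving stimulation.

I'll give everyone drug and saline, three days apart in balanced order, keeping light settings and exposure equal. I'll score light-on minus baseline distance per minute, since low baselines inflate percentages. The chapter will claim survival only if the drugged opsin mice's increase exceeds their drugged sisters', with a confidence interval for the difference that excludes zero.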